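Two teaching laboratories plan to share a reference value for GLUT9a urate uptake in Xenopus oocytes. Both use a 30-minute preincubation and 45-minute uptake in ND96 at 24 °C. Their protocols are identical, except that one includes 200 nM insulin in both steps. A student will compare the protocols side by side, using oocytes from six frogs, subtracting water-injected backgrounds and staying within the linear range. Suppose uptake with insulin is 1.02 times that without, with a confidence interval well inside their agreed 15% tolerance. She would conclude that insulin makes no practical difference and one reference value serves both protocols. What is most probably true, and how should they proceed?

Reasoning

My first concern is that insulin is not inert in oocytes. They have their own insulin and IGF signalling, and 200 nM over 75 minutes could alter transporter trafficking or activity. I would not have assumed equivalence beforehand, so I need to consider whether a ratio of 1.02 could conceal a real difference.

Insulin might change endogenous urate uptake, so that the two protocols have different backgrounds. But running each protocol with its own water-injected oocytes removes that contribution. If insulin stimulated both routes and she subtracted only an untreated background, the apparent effect would grow, which would hardly explain a ratio near one.

Could both groups have reached a plateau? That would hide faster transport, but she stays within the linear range. Frogs differ in expression and hormone responsiveness, yet a side by side comparison across six animals addresses this, provided the interval reflects variation among frogs. Insulin can also trigger maturation and remodel the membrane, but that generally takes several hours, well beyond this exposure.

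The insulin might be partly lost to plastic, or the cells might respond only after longer treatment. Those possibilities would matter if she claimed that insulin cannot regulate GLUT9a. Her claim concerns only these two protocols as actually performed, with matching buffer, temperature and timing. Her interval also sits inside a tolerance agreed in advance, which is positive evidence of equivalence.

I am therefore fairly confident that, given this result, insulin makes no practical difference under these conditions. The laboratories should go ahead with one shared reference value, stating the assay conditions to which it applies.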